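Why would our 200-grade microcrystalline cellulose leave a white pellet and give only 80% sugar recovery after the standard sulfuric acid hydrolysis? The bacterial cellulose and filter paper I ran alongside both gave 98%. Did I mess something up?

The pellet is most likely cellulose that never dissolved in the 72% acid. Grade 200 has coarse, agglomerated particles, around 200 µm, which the acid may not penetrate within the standard hour, and the dilute autoclave step barely touches what remains. With both controls at 98%, your acid and analysis look sound.

I'd work through these in order:

1. Ball-mill and dry the powder, then wet it thoroughly to avoid gel-coated lumps. Spread 300 mg in the tube, add 3 mL of 72% acid, and immediately work it with a glass rod.
2. Swell for four hours at room temperature, stirring occasionally. It should be clear and free of grains before you add 84 mL of water and autoclave for an hour at 121 °C. At 30 °C, try just 90–120 minutes, as sugars degrade faster.
3. Four hours is only a starting point, so run a one-hour swell alongside, with filter paper controls for both. Rising glucose with steady xylose and mannose means the hour was too short, whereas falling xylose signals degradation. Report any remaining shortfall without normalising to 100%.
4. If the pellet survives that, check the label for a co-processed product. Silicified grades leave insoluble silica, although their usual 2% cannot explain your whole shortfall.

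The quickest check is to wash, dry and weigh the pellet you already have. About 60 mg from 300 mg would account for the gap, and glucose released on rehydrolysis confirms cellulose. If it weighs much less, check your moisture correction, since this powder commonly holds 3–5% water.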